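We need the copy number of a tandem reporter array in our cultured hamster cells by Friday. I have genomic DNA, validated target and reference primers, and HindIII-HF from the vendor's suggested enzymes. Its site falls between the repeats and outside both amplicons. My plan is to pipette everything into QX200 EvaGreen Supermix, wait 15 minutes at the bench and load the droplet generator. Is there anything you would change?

Incubate the assembled reactions at 37 °C for 15 minutes before making droplets, and verify the cutting on a gel first. At bench temperature, HindIII-HF may hardly digest DNA in this mix, letting a whole array register as one copy. For the gel, use 140 ng of DNA and 5.5 U of enzyme in 22 µL of 1× supermix. Compare warmed and unwarmed reactions with uncut DNA and a standard-buffer digest. Support for this advice is still sparse, so proceed only when your chosen condition smears like that digest.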